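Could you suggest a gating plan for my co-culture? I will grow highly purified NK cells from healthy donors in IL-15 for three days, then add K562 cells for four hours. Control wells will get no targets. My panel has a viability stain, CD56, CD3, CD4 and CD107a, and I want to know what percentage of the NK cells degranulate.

Your usual CD3−CD4− gate is right for this. It causes trouble after NK cells have been cultured with activated CD4 T cells, when some real NK cells stain for CD3 or dimly for CD4 and get thrown out. Your NK cells are purified before culture, and their only partners are K562 cells, which have neither marker. You don't need a tracking dye to recover them.

Add the CD107a antibody at the start of the four hours, and treat the target-free wells identically. At harvest, resuspend well to separate NK cells from targets, then stain for viability and the other surface markers.

Draw a scatter gate wide enough to include NK cells that have enlarged in IL-15. Select singlets, then live cells, then CD56-positive events lacking CD3 and CD4. A K562-only tube will show you where the targets fall.

For each donor, subtract the CD107a-positive percentage without targets from the percentage with targets. Use the same conventional gate for both, and report that difference.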